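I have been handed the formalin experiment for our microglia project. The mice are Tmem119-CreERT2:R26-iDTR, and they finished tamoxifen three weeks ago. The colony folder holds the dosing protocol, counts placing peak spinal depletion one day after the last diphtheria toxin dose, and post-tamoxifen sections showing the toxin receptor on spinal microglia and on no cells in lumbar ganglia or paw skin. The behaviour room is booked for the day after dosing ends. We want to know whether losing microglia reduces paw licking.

My first question is which cells will be missing when I test. With CX3CR1-CreER, I would change this booking. In that line, resident macrophages of the dorsal root ganglia are still sensitive to the toxin three weeks after tamoxifen, and they die alongside microglia. Since they can promote pain too, a day-1 session would probably mix the two effects. The remedy there is to test three days after the last dose, when their numbers are back and spinal microglia are still mostly gone.

Our driver is Tmem119, though, and the sections show no receptor in the ganglia. The toxin has no receptor to act through on those macrophages, so there is no recovery to wait for. Delaying would only give microglia time to return. I will keep the booking and proceed as usual.

1. I will give the toxin according to the colony protocol, both to experimental mice and to tamoxifen-treated, Cre-negative littermates, so that drug exposure is matched.
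2. I will habituate the animals to the chambers and have someone code the cages.
3. On the morning after the final dose, I will check rotarod performance and baseline mechanical and thermal thresholds, since an impaired mouse may lick less for unrelated reasons.
4. That same day, I will inject formalin, record for an hour and score both phases blind.
5. I will then collect tissue from those mice, staining dorsal horn and lumbar ganglia for Iba1 and uninjected paw skin for F4/80. This is the ordinary record of what was ablated, which a smaller second phase with a normal first could never supply.
6. I will compare licking time between genotypes for each phase, treating each mouse as one observation.

Brain microglia are targeted as well, so I will describe any effect as microglial without assigning it to the spinal cord.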